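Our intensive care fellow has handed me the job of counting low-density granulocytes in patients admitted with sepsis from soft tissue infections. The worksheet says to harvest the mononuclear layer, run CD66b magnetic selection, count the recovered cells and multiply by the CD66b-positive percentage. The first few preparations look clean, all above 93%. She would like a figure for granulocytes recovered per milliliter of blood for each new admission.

That multiplication assumes everything positive is a granulocyte. Yet in sepsis the magnet may also hold monocytic cells that are CD66b-low, CD14⁺ and CD15⁻, inflating my answer while purity looks excellent. The size of the error is unsettled, so each sample needs its own CD14 stain.

I will view CD14 against CD66b on viable single cells, leaving monocytes in the scatter gate and placing thresholds with fluorescence-minus-one tubes. Then I will multiply the live count by the CD66b-high CD14⁻ fraction and divide by blood volume. The monocytic fraction gets its own column.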